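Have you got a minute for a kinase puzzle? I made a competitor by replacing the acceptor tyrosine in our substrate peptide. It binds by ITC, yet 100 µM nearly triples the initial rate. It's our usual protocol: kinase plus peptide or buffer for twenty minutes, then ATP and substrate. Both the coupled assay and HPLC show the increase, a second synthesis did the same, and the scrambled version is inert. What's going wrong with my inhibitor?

My best bet is that your peptide protects the kinase during those twenty minutes. If the enzyme in buffer loses two thirds of its activity while bound enzyme survives, you would see threefold "activation" once substrate displaces the competitor.

Preincubate for 0, 5, 10, 20 and 40 minutes with and without peptide, and compare absolute rates. For time zero, add peptide, substrate and ATP together. That should help separate four possibilities:

1. If the buffer control decays and the stimulation disappears at time zero, it is stabilisation. Add 0.1 mg/mL BSA, 0.01% Triton X-100 and fresh 1 mM DTT, and start reactions with freshly diluted enzyme.
2. If the control holds steady and the peptide stimulates even at time zero, it probably binds a docking site or relieves autoinhibition. Try the isolated catalytic domain, or trim the peptide's flanks.
3. If the control traces have a lag that the peptide shortens, it may promote autophosphorylation. Preactivate the kinase with MgATP and retest.
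4. If preincubation with peptide lifts the rate above that of fresh enzyme, binding without turnover may leave a more active conformation that persists after substrate displaces the peptide. This is speculative for your kinase.

Once the control is stable, titrate the peptide from 1 µM to 1 mM, solubility permitting, with substrate at or below Km. Add it together with substrate, since a buffer control cannot correct for what the peptide does during preincubation. Replacing the tyrosine often gives a surprisingly weak competitor, so inhibition may only appear near the top. If none appears, repeat the ITC with excess substrate peptide and no ATP. Unchanged binding would point to a separate site.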